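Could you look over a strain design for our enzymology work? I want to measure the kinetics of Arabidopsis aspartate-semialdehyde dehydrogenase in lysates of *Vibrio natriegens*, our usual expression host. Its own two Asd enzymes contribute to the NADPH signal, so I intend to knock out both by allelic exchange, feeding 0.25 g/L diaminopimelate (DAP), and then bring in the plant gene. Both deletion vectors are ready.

Move the plant gene earlier in your plan. *V. natriegens* without Asd seems unable to survive on external DAP, possibly for lack of uptake, so your second knockout would probably never appear.

Delete one native gene, then introduce the plant gene under a constitutive promoter on a compatible plasmid lacking the deletion arms. Keep selecting for it while deleting the other on ordinary salt-supplemented medium, and sequence both loci.

This route is standard for essential genes but unproven here. Run a parallel deletion with plasmid-borne asd1, in case the plant enzyme cannot support growth.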